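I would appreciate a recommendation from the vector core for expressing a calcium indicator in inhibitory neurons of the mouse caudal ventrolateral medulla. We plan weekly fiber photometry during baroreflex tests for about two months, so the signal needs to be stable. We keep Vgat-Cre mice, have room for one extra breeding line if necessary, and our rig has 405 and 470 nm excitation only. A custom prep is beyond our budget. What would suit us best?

We would use your Vgat-Cre mice with a stock AAV9-Syn-FLEX-GCaMP6s, available ready-made from Addgene. It is fast enough for baroreflex responses and suits 470 nm excitation with a 405 nm reference. Stock jGCaMP8m is the alternative if you need faster kinetics, though 405 nm is a less exact control for it.

Inject 50 to 100 nl unilaterally, diluted to about 2 to 5 × 10^12 vg/ml. Overexpression can cause signal drift and kill neurons, and AAV in this region can make mice suddenly ill two to three weeks after injection. Place a 200 or 400 µm fiber about 100 to 200 µm above the site and start recording at four weeks. Tolerance may vary by prep, so pilot two dilutions in a few mice through the full recording period, watching weight, breathing and activity daily and lowering the dose if any decline. Check for a signal rise with phenylephrine and, afterward, for fiber placement and filled nuclei, a sign of unhealthy cells.

Keep light power constant, around 20 to 50 µW at the tip, and compare ΔF/F against the pressure change each week. Inspect the 405 nm trace separately, since pressure changes can move the medulla.

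Save the breeding slot unless expression drifts. A cross to Ai95D (GCaMP6f) would then give steadier levels, but it is dimmer and labels inhibitory neurons everywhere, so incoming axons would contribute to your signal.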